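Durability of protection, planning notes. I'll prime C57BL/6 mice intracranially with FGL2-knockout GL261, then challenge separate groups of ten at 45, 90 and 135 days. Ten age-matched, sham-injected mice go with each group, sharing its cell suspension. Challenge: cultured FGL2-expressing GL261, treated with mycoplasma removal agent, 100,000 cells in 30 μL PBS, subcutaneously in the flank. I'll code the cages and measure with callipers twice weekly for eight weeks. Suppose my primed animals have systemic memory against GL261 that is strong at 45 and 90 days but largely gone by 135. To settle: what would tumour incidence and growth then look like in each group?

A flank challenge tests whether immunity raised in the brain can act at a distant site. The injected cells need time to build a palpable mass, and memory T cells recognising antigens shared by knockout and FGL2-expressing GL261 can expand and kill them during that interval. Strong memory should therefore mainly reduce incidence, while weak memory should at most delay growth.

Could cells damaged by culture, mycoplasma treatment or handling fail to grow and mimic protection? They would have to fail selectively in primed mice, and each sham group receives the same suspension. A poor preparation would leave both groups tumour-free, so it cannot create a gap between them. The dose is modest for a flank graft and a few shams may not take, but each primed group is read against its own controls, which also accounts for age.

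**Day 45 challenge:** Most or all shams should develop progressively growing tumours, becoming palpable at roughly two to four weeks. Few or none of the primed mice should do so. Some may show a small nodule that regresses.

**Day 90 challenge:** I expect much the same, with progressive tumours in most shams and most or all primed mice tumour-free at eight weeks. Any breakthrough tumours will probably appear late.

**Day 135 challenge:** Most primed mice should now develop tumours, with incidence and growth curves close to those of their shams. Residual memory might produce a short delay or an occasional rejection, which ten mice per group would be unlikely to resolve.

I'll compare tumour-free survival and volume curves within each challenge date. The expected pattern is a wide gap between primed and sham mice at 45 and 90 days that largely closes at 135, placing the loss of protection between the last two challenges.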